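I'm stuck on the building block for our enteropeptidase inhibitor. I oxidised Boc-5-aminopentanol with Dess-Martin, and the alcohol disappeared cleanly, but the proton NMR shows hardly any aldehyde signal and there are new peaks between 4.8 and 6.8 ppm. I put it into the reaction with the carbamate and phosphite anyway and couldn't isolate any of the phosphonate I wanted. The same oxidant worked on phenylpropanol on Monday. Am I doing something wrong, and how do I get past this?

Your oxidation almost certainly worked, but the product has cyclised. The Boc-protected nitrogen still carries a hydrogen and closes onto the aldehyde, giving a six-membered hemiaminal that readily dehydrates to the enecarbamate. The hemiaminal proton comes around 5.7 ppm and the enecarbamate alkene protons near 4.8 and 6.8 ppm, often doubled by rotamers. Phenylpropanol can't do this, and changing oxidant won't help.

A COSY on any remaining material should confirm it, with the signals near 4.8 and 6.8 ppm coupled to each other. I wouldn't try to rescue the batch, because acidic condensation conditions favour the ring too. Adding a second Boc gives very little phosphonate, possibly because the Lewis acid removes it again. Instead, carry the nitrogen as an azide, which can't close this ring:

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper. Sodium azide is highly toxic and small organic azides can explode, so work small behind a shield and never distil them.
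2. Oxidise with 1.2 equivalents of Dess-Martin in dichloromethane for four hours, from 0 °C to room temperature, then wash with thiosulfate and bicarbonate. Look for a full proton near 9.8 ppm, and use the aldehyde that day.
3. Stir with one equivalent each of carbamate and fresh triphenyl phosphite and catalytic copper triflate in dichloromethane for 16 hours at room temperature, then run a column. Substituted phosphites may need another catalyst and solvent, so screen those.
4. Reduce with polymer-supported triphenylphosphine in wet THF at room temperature for about three days, then filter. Try 20 mg first, checking by LC-MS that both phenyl esters survive. Store the amine as its salt.

If you plan to extend at the alpha nitrogen, phthalimide is an alternative, since it survives Cbz removal with HBr in acetic acid. Reflux 5-aminopentan-1-ol with one equivalent of phthalic anhydride in toluene under a Dean-Stark trap, oxidise, and condense in acetic acid at 80 to 85 °C for two hours. Deprotect last, warming gently with three equivalents of hydrazine hydrate in isopropanol and acidifying promptly. Pilot this too, as hydrazine can cleave the phenyl esters.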